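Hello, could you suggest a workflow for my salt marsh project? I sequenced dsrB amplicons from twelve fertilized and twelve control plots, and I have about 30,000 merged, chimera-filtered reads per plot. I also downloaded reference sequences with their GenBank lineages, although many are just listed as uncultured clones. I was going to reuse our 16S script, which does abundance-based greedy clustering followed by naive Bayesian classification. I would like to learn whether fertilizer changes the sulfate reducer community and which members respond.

Spend most of your effort relabeling the references. Because dsrB has moved between lineages, a gene clade can include different phyla, and one taxon can appear in several clades. Your script would split bootstrap votes among unrelated names and could leave many OTUs as unclassified Bacteria.

1. Assign references to published dsrAB clades, placing unlabeled ones on a protein tree with known members. Where no scheme covers them, name your own well-supported clades.
2. Judge each gene copy by its position, never by its organism's name. Leave ambiguous copies unassigned.
3. Retain the uncultured clones that fall inside clades, and fill their empty ranks with placeholders. They may be the closest matches to your marsh sequences.
4. Attach the clade to all ranks: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. Treat archaeal references likewise. Votes then pool within a clade even when phylum is uncertain, and a taxon's different clades remain separate in summaries.
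5. Replace greedy clustering with OptiClust, starting at 97% similarity. Greedy methods can sweep distinct sequences into abundant OTUs, blurring names and fertilizer responses. Tightening their threshold may multiply OTUs without stabilizing your tests.
6. Classify representatives with mothur's classify.seqs. Begin with a cutoff of 50, which is permissive and refers to bootstrap support, not sequence identity.
7. Repeat with the same references unprefixed, and compare the fraction assigned at each rank. Evidence for the benefit is limited, and more names need not mean correct names, so use held-out references to measure errors and settle the cutoff.
8. Run PERMANOVA on about ten separate rarefactions and see whether the conclusion holds. Use the full table, since differences may lie among the less abundant OTUs.
9. Report each responding OTU by clade and deepest supported taxon, and confirm the important ones on your tree.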